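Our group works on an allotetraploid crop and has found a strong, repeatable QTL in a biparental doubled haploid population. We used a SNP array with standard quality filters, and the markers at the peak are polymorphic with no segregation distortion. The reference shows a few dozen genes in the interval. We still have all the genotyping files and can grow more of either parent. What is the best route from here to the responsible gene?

The usual route is to sequence each gene with subgenome-specific primers, but that assumes both parents possess it. One may have replaced the segment with a duplicate from the other subgenome. A marker there can still map accurately, apparently by reading the homoeologue as an allele, while quality filters discard the probes that expose the loss. Evidence for this mechanism is narrow and indirect, so let your material decide.

Start with the discarded markers, before ordering anything. Put every probe in physical order and seek a stretch of no-calls shared by one parent and a consistent half of the population. A few working markers inside it do not rule out loss. Classify lines by presence of the stretch and compare their phenotypes. Scattered failures point instead to poor DNA or probe mismatches.

Next, get positive evidence of which copies exist. Place primers in sequence common to both homoeologues, on either side of diagnostic bases, and Sanger sequence each parent's product. Overlapping peaks show both copies. Peaks from just one subgenome suggest the other is gone. These two checks determine the direction of everything else.

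To resolve the structure, align long reads at around tenfold coverage to a contiguous assembly, preferably the intact parent's, without secondary alignments. Calculate regional depth divided by mean chromosome depth. Values near zero for the interval and two for its homoeologue indicate replacement, and zero and one indicate deletion. With one and one, and normal neighbouring calls, compare alleles conventionally.

If there is a replacement, break reads crossing its borders into 15-mers and keep only subgenome-specific ones to pinpoint the switches. Verify both junctions by PCR and sequencing, then turn one into a routine assay and check it on known heterozygotes.

Finally, catalogue every gene removed, doubled or disrupted. Search for homoeologues by sequence, because annotations miss some. Examine each copy's sequence and expression separately, as summed expression may even increase. Many genes change together, so only functional tests can single out the cause.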